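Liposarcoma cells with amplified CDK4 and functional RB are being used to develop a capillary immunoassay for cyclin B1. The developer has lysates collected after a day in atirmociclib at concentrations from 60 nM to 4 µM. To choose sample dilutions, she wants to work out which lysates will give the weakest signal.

A lysate averages its cells, so signal ≈ L + f × (H − L), where f is the G2/M fraction, H its high cyclin B1 content and L the lower content elsewhere. CDK4 inhibition shrinks f. A few micromolar may also inhibit CDK2 and CDK1, despite several-hundred-fold selectivity, enlarging f again. She should therefore expect the minimum at intermediate concentrations and allow for partial recovery at 4 µM. Because this mechanism is unproven, she should measure f by DNA staining and test whether the top dose also inhibits RB-deficient cells.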